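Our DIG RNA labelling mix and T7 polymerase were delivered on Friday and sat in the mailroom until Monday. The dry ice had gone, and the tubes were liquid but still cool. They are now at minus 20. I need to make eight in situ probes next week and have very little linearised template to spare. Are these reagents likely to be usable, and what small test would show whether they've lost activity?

They are very likely usable. The dry ice will have covered part of the weekend, and both reagents generally tolerate a day or two cool. The polymerase is the more vulnerable, and its glycerol normally keeps it liquid even at minus 20.

To test them without spending your template, use a kit control or any spare linear DNA with a T7 promoter. Set up 10 microlitres with 500 ng of plasmid or 100 ng of PCR product, 1 microlitre each of 10x labelling mix, 10x buffer and polymerase, plus RNase inhibitor. After two hours at 37 degrees, run 1 microlitre briefly on a fresh gel. A distinct RNA band much brighter than the template means you can go ahead. The DIG label itself is stable enough that a dot blot is optional.

If the band is weak, repeat with borrowed polymerase. Recovery implicates your enzyme, while continued failure points to the mix or template. Tell the supplier today, as they may replace the shipment before next week.

You can also stretch your templates by amplifying each insert from a nanogram of plasmid, with the T7 promoter on the reverse primer for antisense probes. About 100 to 200 ng of purified product is enough per reaction.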